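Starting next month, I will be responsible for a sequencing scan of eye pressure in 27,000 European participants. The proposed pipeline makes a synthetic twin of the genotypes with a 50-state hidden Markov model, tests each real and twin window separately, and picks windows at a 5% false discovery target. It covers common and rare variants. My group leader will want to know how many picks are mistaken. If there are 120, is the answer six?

Six is just the target times the count, so I need to know whether the target is met. These twins are knockoffs, and in thinned, simulated European-like sequences this type lets too many false windows through under separate testing, whether variants are common or rare. Our genomes are real, and there the matter isn't settled. The same behaviour would make six too low.

My first task is therefore a calibration. I'll cut out an ordinary 200 kb region, prepare it our usual way, and simulate a few hundred traits from causal variants I assign. After running the pipeline on each, I'll note what fraction of picks contain no causal variant, with no picks counting as zero. I need one average for rare variants and one for common. Mostly empty runs would tell me little, so in that event I'll turn up the signal and repeat.

I also want a fallback ready. Five sets of sequential regression knockoffs meet the target in those simulated sequences. To build them, I would cluster at |r| > 0.75 and keep one variant each, remembering that hits then stand for whole clusters. I would regress each variant in turn on its most correlated neighbours, plus their knockoffs so far. The cap is n^(1/3), or 30 neighbours, all within 100 kb and with |r| > 0.05. Adding permuted residuals to the fitted values gives the five sets, generated jointly.

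Real and knockoff windows would get the same score, T = −log10(p), with the top 10 ancestry principal components included to handle leftover confounding. A window's margin is its highest T less the median of the rest. Counting R real and K knockoff winners with margins of at least t, I would pick the real winners at the smallest t giving (1 + K)/(5 × max(1, R)) ≤ 0.05.

If both original averages are no higher than 5% within simulation error, I'll keep the pipeline and say about six. Otherwise, I'll switch, recalibrate, and give my group leader the rate that the simulation supports.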